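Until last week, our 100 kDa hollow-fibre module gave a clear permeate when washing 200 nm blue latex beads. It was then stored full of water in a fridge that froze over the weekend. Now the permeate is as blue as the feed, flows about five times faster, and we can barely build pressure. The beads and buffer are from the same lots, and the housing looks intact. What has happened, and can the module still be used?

Ice has almost certainly split the fibres or cracked them away from the potting, and the module needs replacing. An intact 100 kDa membrane has pores far smaller than 200 nm, so fully blue permeate, high flow and little pressure mean feed is passing through an open breach. The housing can easily survive a freeze that ruins the fibres.

If you need confirmation, wet the module thoroughly, drain the lumens, close the retentate outlet and apply about 0.2 to 0.3 bar of air to the feed, with the shell full of water and a permeate port open. A continuous stream of bubbles shows a leak. Cleaning won't restore it, and plugging fibres is rarely worthwhile in a small module.

Keep the blue permeate, because your beads are in it. You can recover them with the new module, or wash them meanwhile by centrifuging at roughly 15,000 to 20,000 g for 30 minutes and resuspending with brief bath sonication. Dialysis is slower but gentler if they tend to clump.

Record the replacement's clean water flow at a set pressure as a baseline, and store it in the manufacturer's recommended preservative somewhere that cannot freeze. If the bead stock shared that fridge, check its size distribution too, since freezing can aggregate latex irreversibly.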